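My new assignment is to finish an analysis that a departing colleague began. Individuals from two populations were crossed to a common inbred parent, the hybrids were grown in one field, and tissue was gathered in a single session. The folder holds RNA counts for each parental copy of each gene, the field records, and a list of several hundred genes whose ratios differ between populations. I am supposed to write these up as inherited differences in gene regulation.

Before writing, I need to know who was sampled when. Sharing a cell does not make two alleles equally sensitive to the changing day. An hour and a half in a field can be enough for order to affect more ratios than population does, and tidy quality checks would not reveal it.

A plot of population against collection order will tell me which job I have.

If one population followed the other, I have a confounded list and must say so. Drift within groups might expose the trouble, but finding none proves little. Any claim of divergence would wait for a new, interleaved collection from paired plots.

If they were intermingled, I can refit every gene, weighting by precision. The response is log2(non-tester reads/tester reads), and the predictors are population, block, team and a cubic of order within each team, simplified if samples are few. Then I will set the new population effects against my colleague's and give the tally of order-dependent genes alongside. Only differences that persist support cis divergence, and only for this tissue and environment.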